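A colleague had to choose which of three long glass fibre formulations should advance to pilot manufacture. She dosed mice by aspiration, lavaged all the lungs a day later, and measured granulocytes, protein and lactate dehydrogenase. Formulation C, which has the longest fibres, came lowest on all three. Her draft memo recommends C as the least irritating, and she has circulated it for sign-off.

The recommendation should wait until someone has examined tissue. C may really be mild, but a long fibre can also give low counts when the lung is badly inflamed, possibly because congested areas wash out poorly. Protein and lactate dehydrogenase offer little reassurance, since they come from the same wash and can miss the same damage.

She should repeat the exposure with vehicle, short-fibre and long-fibre controls, assigning mice in each group to either lavage or histology at one day. The histology lungs should be filled with 10% formalin without prior washing. Every lobe should then be sectioned, stained and scored under code for the extent of infiltrates, early granulomas and interstitial thickening.

C earns its description if it is lowest on tissue scores as well as counts. If its lesions are severe, the memo must present both findings and leave the choice open. Such reversals are sparsely documented, so there is no multiplier that could rescue the existing numbers. Even a favourable repeat would leave long-term safety dependent on biopersistence and exposure.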